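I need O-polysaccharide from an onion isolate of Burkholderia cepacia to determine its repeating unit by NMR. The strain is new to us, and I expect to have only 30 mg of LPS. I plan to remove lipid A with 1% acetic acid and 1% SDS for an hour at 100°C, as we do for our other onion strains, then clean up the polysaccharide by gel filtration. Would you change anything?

Most people would hydrolyze everything straight away, but that recipe fails on one B. pseudomallei strain while cleaving others, and B. cepacia could vary too. Test a little beside a familiar strain, comparing equal treated and untreated loads on a silver-stained gel. If the ladder remains, raise both reagents to 2%, then 4% if necessary, sampling hourly for four hours at 100°C. After escalation, compare spectra with an independent 1 M acetic acid hydrolysate, and check whether stronger treatment damages your familiar strain's polysaccharide. Commit the rest to the gentlest conditions that erase the ladder.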